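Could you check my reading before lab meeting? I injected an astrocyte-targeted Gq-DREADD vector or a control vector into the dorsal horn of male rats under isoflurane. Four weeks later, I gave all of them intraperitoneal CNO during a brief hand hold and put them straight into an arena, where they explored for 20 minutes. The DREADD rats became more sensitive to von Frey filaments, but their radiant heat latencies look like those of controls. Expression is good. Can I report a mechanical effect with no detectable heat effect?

Yes, you can. A negative result in this kind of experiment becomes suspect when rats are anesthetized during the first minutes of astrocyte activation. Touch and movement in that period appear to steer nociceptive synapses toward strengthening, so removing them can prevent later hypersensitivity.

Your isoflurane exposure came four weeks before activation. When CNO took effect, the rats were walking around an arena, and their mechanical response confirms that sensitization occurred. There is no reason to add dosing conditions or repeat the experiment.

Proceed with the ordinary analysis. For each assay and time point, subtract each rat's baseline from its later value. Then subtract the mean control-vector change from the mean DREADD change, and give a confidence interval, treating the rat as the experimental unit and accounting for repeated measurements.

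Mechanical hypersensitivity with unchanged heat sensitivity is the expected pattern for this manipulation. Report it that way, using the interval for heat latency to show how large an effect you could have missed, and state that the animals were male.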